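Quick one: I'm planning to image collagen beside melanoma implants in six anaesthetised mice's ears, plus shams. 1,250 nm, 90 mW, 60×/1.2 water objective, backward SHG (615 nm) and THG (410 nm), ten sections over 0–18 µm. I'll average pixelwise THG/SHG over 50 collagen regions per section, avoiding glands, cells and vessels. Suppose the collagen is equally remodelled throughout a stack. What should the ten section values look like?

Taking a ratio only cancels losses that affect both channels equally, and two here do not. THG scales with the cube of focal intensity and SHG with its square, so THG/SHG remains proportional to the intensity reaching the focus. Scattering and aberration reduce that with depth, even at a fixed 90 mW. On the return path, 410 nm light is also scattered and absorbed more strongly than 615 nm light, particularly by haemoglobin and melanin. Avoiding vessels and cells within a section does not avoid those above it.

Your stack is shallow, so size matters. For the ratio to stay within 5%, the combined decay length would need to exceed about 350 µm, which is optimistic for skin. Assuming a rough excitation attenuation length of 100–300 µm, you lose about 6–16% over 18 µm. Differential emission loss and aberration could plausibly remove another 10–20%, and more beneath pigment.

I would expect the ten values to drift downwards despite uniform remodelling, with the deepest roughly 15–30% below the first. The exact slope needs measuring, and averaging 50 regions will not remove it. Plot the background-subtracted log ratio against depth, and compare implants with shams at matched depths below the skin surface. The sham slope provides a first correction, although pigmented or thickened tissue may need its own. A smooth decline should not be read as a gradient of remodelling, and the sections should not be pooled as equivalent measurements without that correction.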